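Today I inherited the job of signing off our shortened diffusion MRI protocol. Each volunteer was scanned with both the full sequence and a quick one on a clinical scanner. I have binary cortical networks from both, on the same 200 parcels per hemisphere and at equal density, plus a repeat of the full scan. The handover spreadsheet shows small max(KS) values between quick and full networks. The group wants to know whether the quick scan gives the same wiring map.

What kind of error would that spreadsheet reveal? Short edges close many triangles, so misplacing them shifts clustering and raises the score. Swapping long edges for others of similar length raises it less, while relocating more hubs. The quick scan could therefore pass with its long connections wrong.

I need a direct edge comparison. For each volunteer, I will divide shared edges by full-scan edges, separately below 30 mm, from 30 to 90 mm and above 90 mm. In each band I also want the fraction of quick-scan edges absent from the full scan. Then I will rank-correlate degree across parcels. The repeat scan will show how much agreement is attainable.

The evidence for this uneven sensitivity is narrow, so I should test it here. I will progressively swap full-scan edges for absent ones of similar length, each once, going shortest-first, longest-first and randomly. Averaging about 30 runs, I will plot all four KS components and degree correlation.

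My sign-off waits until long-edge recovery and degree agreement approach the repeat-scan values.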